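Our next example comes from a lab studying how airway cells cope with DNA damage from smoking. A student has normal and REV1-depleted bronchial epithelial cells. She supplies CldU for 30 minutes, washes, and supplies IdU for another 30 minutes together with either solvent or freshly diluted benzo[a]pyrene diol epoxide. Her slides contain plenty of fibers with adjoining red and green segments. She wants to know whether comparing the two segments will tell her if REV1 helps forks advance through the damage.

Before answering, ask whether the damage exists while the second label is going in. Sometimes much of it probably does not. Illudin S, for instance, has to be reduced inside the cell, and its effect on forks unfolds over hours after the medium is changed. For that drug, you would label with CldU, treat, wash and wait around three hours before IdU, sacrificing continuous tracks to see the defect.

Now look at what she added. The diol epoxide is already the reactive metabolite. It attacks DNA directly and quickly, with no enzyme needed to prepare it. Her forks therefore encounter adducts during the IdU pulse. There is no activation step to wait for, and inserting a gap would cost her the ability to use each fork as its own baseline.

So she proceeds in the standard way. She selects fibers in which CldU runs directly into IdU, measures both segments and divides IdU length by CldU length for each fiber. Solvent controls should center near one. If treatment lowers the ratios further in depleted cells than in normal cells, across independent repeats, she has evidence that REV1 supports progression through this damage.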